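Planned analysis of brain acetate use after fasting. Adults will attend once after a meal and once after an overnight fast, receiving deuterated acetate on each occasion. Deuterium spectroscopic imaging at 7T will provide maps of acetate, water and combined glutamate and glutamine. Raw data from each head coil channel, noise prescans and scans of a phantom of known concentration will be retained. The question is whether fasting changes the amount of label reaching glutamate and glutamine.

The primary outcome will be the within-person difference in labelled glutamate plus glutamine. Because these peaks are weak, the analysis will use data collected with the main lighting breaker off. Magnet room lighting can contribute receive noise at the deuterium frequency, and isolating it there reduces the contribution. Simply turning out the lamps probably leaves a residue. Support for this is limited to one room and head coil, and the mechanism and consequences for metabolite estimates remain unsettled.

Facilities staff will first establish which breaker serves the lighting and what else depends on it. Scanning will begin once they authorise its use and verify continued ventilation, oxygen monitoring, intercom and emergency lighting.

Participants will be told to expect darkness. With the RF door closed, the radiographer will switch off the breaker regardless of whether the lamps are on, and verify that monitoring is still possible. It will remain off for every acquisition, including noise prescans, and be reset before the participant leaves the bore.

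Channels will be combined using the prescan noise covariance, and fitted amplitudes will be scaled to the phantom. That scaling presumes similar covariance in phantom and head, so as a safeguard the phantom will share the breaker-off condition.

The normal switch may be adopted only after a phantom test with session equipment operating, the RF door closed, and gain and bandwidth unchanged. Receive-only deuterium noise will be sampled in three interleaved rounds of lamps on, lamps off and breaker off. Standard deviations and spectra will be compared for each channel. The switch qualifies if it matches the breaker and neither shows interference. It fails if the breaker is quieter beyond the variation among rounds. Interference common to all conditions will trigger a review of shielding and other equipment.

Without a qualifying result, fed, fasted and phantom scans will all proceed with the breaker off.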